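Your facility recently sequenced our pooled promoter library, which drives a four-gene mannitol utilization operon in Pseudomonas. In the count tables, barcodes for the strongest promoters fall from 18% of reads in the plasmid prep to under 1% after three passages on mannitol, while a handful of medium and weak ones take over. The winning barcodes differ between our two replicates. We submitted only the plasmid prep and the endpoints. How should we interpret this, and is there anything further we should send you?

The likeliest interpretation is that the strongest promoters cost more than they return, through protein burden or accumulation of intermediates, so moderate expression wins. Their depletion is convincing if it occurs in both replicates, but these samples cannot show whether it happened on mannitol or earlier, during transformation and recovery.

The individual winners are less trustworthy. Differences between replicates suggest a bottleneck at transformation or transfer, or barcodes hitchhiking with beneficial mutations in the host or the operon itself. If each promoter has several barcodes, check whether they move together. Agreement supports a promoter effect, whereas a lone barcode sweeping suggests chance or mutation.

Please send whichever of these you have:

- The Pseudomonas library before selection is the most useful, as it is the true baseline.
- Frozen pellets or stocks from passages one and two would separate steady enrichment from sudden sweeps.
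- Two or three winning clones per replicate, plus the parent, would let us check plasmids and genomes for mutations.
- Transformant counts, transfer volumes and ODs would help identify bottlenecks.

If nothing was saved, repeat with four replicates, keeping at least 100 transformants per barcode and 1,000 cells per barcode at each transfer. Sample every passage and include a glucose arm to reveal general burden.

Before choosing a promoter, rebuild a few winners and one strong construct in a fresh host and compare their growth on mannitol individually. If independent winners carry stops or frameshifts in the same operon gene, that gene may be doing harm, as an added transporter can when existing uptake suffices. This depends on the host and pathway, so check by comparing lag and growth rate with and without it.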